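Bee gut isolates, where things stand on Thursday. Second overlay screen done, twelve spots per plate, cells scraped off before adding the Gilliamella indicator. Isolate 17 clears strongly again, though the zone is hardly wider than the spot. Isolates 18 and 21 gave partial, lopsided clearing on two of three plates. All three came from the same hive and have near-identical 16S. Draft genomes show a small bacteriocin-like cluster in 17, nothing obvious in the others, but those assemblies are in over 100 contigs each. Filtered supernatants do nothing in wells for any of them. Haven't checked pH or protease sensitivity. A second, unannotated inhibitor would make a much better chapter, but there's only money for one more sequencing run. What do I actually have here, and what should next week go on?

You have one reproducible inhibitor, 17, with a candidate cluster but no demonstrated link, and no good evidence for a second yet. The lopsided clearing at 18 and 21 may belong to 17. Its tight zone suggests a poorly diffusing inhibitor, which the poured overlay may sweep across the surface, even to distant spots. Uneven scraping or overlays are also possible, and 17's zone could still be acid or nutrient depletion. The fragmented assemblies could also hide the same cluster, and 16S won't separate strains. Inactive supernatants rule out little.

Next week goes on cheap tests:

- First, map the existing reads from 18 and 21 onto 17's cluster and compare the genomes overall.
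- Repeat from single colonies, one isolate per plate, in triplicate, killing with chloroform vapour instead of scraping and including a non-inhibitory relative.
- Check your plates for streaks or patches trailing from 17. Overlay extra plates of 17 alone from different marked sides. Clearing that follows the pour supports carryover.
- Compare buffered and unbuffered agar, checking pH at the spots.
- Put proteinase K and catalase beside separate spots before overlaying. Losing the zone with protease would support a bacteriocin, though resistance wouldn't exclude one.

The sequencing money waits. If 18 or 21 inhibits alone, after excluding acid and peroxide, and lacks the cluster despite good coverage, it earns long reads, with all three barcoded on one run. Otherwise, the chapter is 17.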